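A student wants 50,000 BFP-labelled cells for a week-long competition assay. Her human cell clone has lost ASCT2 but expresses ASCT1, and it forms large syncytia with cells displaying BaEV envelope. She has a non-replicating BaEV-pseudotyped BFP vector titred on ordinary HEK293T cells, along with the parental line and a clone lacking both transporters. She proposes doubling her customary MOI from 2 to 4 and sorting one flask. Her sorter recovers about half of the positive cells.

A titre measured on ordinary cells mostly reflects their best receptor, which for BaEV in human cells is ASCT2.

**Question 1. Will doubling the dose suffice?**

Almost certainly not. Human ASCT1 alone can leave the effective titre a thousandfold or more below nominal. Syncytia offer no reassurance, because fusion does not predict vector entry. The size of the gap rests on few clones, so she must measure her own.

**Question 2. How should she measure it?**

She should test several doses on her clone, the parental line and the double knockout, all handled identically, aiming to count about 100 positives in her clone. Subtracting the double-knockout background gives the positive fraction f. Relative efficiency is r = −ln(1 − f)/MOI, and f = 1 − exp(−r × MOI) predicts doses within the tested range.

**Question 3. Suppose f were 0.001 at MOI 4. What follows?**

Then r is about 0.00025, and she must sort 50,000/(0.001 × 0.5), or 100 million cells. Since she only needs a label, a VSV-G vector is the better choice.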